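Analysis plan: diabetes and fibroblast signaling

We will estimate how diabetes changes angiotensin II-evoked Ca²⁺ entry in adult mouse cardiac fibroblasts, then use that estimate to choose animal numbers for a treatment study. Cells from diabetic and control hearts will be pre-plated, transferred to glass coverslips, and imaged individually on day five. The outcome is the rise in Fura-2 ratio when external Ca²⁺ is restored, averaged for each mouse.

The estimate will use only fields above about 300 cells/mm², with density and culture age matched between groups. Conventional sparse plating makes these cells myofibroblast-like by day five, weakening release and potentially erasing entry, which would distort the sample size calculation. We will therefore seed 10,000 pre-plated cells in a 10 µL drop, at most about 6 mm wide, and top up after 1–2 hours of humidified attachment. Because the density target is provisional, we will count nuclei, stain for α-smooth muscle actin, and verify control entry before estimating any effect.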